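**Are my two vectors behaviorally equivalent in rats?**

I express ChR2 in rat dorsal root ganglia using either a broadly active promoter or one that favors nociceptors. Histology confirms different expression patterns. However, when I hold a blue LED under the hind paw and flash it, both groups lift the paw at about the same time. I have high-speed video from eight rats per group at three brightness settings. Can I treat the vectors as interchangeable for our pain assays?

**Best answer**

Test slowly rising light alongside your flashes, and compare how consistent each rat is as well as how fast. A sudden onset makes afferents fire together, which can conceal differences between populations at any brightness. With a ramp, one group may remain punctual while individuals in the other swing between prompt and very late responses.

1. Clamp the LED and fix the spot size. Hand movement makes sustained light fluctuate by roughly a tenth.
2. Starting dim, give five 100 ms pulses at each of five intensities to estimate each rat's 50% threshold. Follow with three pulses at each of several higher levels.
3. Program I(t) = Imax × t/T, with T = 15 s. In a pilot, adjust Imax so that the faster group lifts after about 1–2 s. Both groups then get this identical ramp.
4. Collect seven or more ramps per rat, counterbalancing their order with pulses. Record throughout and cut the light at withdrawal. Wait at least two minutes between trials, filming licking and guarding.
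5. Draw cumulative latency curves for each waveform, identifying individuals. Censor nonresponses at 15 s and report their frequency, because deleting them removes the slow tail.
6. Calculate each rat's ramp median and coefficient of variation, SD/mean. Compare both between groups, with n equal to the number of rats.
7. If pulse latencies form two clusters, split them at your histogram's trough and report each cluster's proportion and latency.

Check that the paw stayed lit on late trials, that latency does not drift, and that opsin-negative rats ignore a full ramp. Later lifting can accompany more licking, so it need not mean less pain.

Support for this approach is thin and comes from mice, so treat the timings as starting values. Opsin desensitization also complicates interpretation, and your vectors may still behave alike.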